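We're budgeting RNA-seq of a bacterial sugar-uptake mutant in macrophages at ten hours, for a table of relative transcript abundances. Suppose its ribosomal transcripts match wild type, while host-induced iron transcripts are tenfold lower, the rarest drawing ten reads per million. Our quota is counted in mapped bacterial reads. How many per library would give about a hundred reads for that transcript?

Host RNA would normally be the first concern, but your quota already excludes it.

The profile does raise the question of whether abundance reflects production. A lymph node, for instance, can fill with T cells while their division is suppressed, probably because departures slow. Your mutant could similarly have ordinary ribosomal shares while making almost nothing, and its low iron transcripts could reflect a general failure to induce.

That misleads only when someone infers activity or a regulatory cause. Your table reports proportions, and expected read counts depend on those proportions however they arose. Quiescence and specific repression give the same answer.

Use the ordinary calculation: a hundred divided by ten per million is ten million mapped bacterial reads per library. Expect counting noise of about ten per cent for that transcript, and keep your usual biological replication.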